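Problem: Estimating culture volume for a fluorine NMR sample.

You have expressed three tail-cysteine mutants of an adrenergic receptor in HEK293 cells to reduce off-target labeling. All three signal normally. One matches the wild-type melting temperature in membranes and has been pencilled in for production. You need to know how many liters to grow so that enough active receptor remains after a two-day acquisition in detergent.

An estimate assuming wild-type survival could fall badly short. Losing a palmitoylated cysteine can look harmless in membranes yet destabilize purified receptor, while a poor performer in membranes may purify well. How often this happens is unknown.

First purify wild type and all three mutants into the NMR detergent, matching additives. Heat them and rank by background-subtracted activity divided by its starting value. Map palmitate by tandem mass spectrometry without reduction or alkylation, and keep that cysteine. Then calculate culture volume from your chosen construct's active yield and two-day survival at acquisition temperature.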